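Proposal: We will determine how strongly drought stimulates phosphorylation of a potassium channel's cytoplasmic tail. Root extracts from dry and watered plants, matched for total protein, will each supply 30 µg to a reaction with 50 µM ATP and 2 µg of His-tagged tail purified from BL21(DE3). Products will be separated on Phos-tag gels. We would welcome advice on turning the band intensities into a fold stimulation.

Review: Dry roots may yield a more concentrated extract, but matching total protein answers that objection.

A ratio needs a true zero, however, and this one relies on a familiar laboratory organism having done nothing to the thing measured. An organism's native activities can produce the very signal an experimenter hopes to induce. Chick embryos make Gag protein from inherited viral genes, so staining for it can show apparent infection where the experimenter's virus never went.

Here, phosphate acquired in the bacterium would be indistinguishable from phosphate added by root extract. It would raise both readings and shrink their ratio. For illustration, gains of 0.10 and 0.30 on a starting fraction of 0.30 would make a threefold stimulation look like 1.5-fold.

Substrates from E. coli can be phosphorylated before the assay, probably by the host, even without a kinase domain. The frequency is unknown, so the applicants should test each batch for a phosphatase-sensitive slow band. An affected batch should receive untagged alkaline phosphatase until that band stops declining, followed by Ni-NTA repurification and dialysis into buffer free of phosphate and EDTA. They should then calculate slow/(slow + fast) for every lane, subtract the value for a complete reaction stopped at time zero, and compare these net gains.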